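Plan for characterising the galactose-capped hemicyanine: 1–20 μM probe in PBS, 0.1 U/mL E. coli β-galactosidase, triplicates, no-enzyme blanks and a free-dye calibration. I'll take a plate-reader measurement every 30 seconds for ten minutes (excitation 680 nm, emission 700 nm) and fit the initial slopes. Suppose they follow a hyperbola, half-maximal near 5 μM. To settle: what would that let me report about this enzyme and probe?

A wrong result with clean controls would most plausibly arise in converting fluorescence into rate. No-enzyme blanks contain almost no free dye, and a calibration read once does not show its stability, so neither would reveal product bleaching or decay. However, the run involves only about 21 brief readings over ten minutes in mild buffer. Appreciable loss is unlikely, especially during the initial slope. A constant fractional loss would also mainly lower the apparent maximum rate, without creating saturation.

A second possibility is that intact probe absorbs the light or aggregates, which a free-dye calibration would miss. For a truly linear response to resemble this hyperbola, the signal at 20 μM would have to be suppressed roughly fivefold. The capped dye absorbs mainly at shorter wavelengths than 680 nm and the optical path in a well is short, so modest distortion is more plausible than a false plateau. Spiking free dye into the 20 μM blank and reading it throughout would check both optical suppression and stability.

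Substrate depletion also deserves a look, since 0.1 U/mL nominally corresponds to 100 μM per minute on the supplier's reference substrate. Turnover of this bulky probe may be much slower, and rapid consumption would be visible as curved traces. Slopes should come from roughly the first tenth of conversion, with the enzyme diluted if that passes too quickly.

With those initial slopes, the result supports reporting that the probe is a substrate of E. coli β-galactosidase with Michaelis–Menten behaviour and an apparent Km near 5 μM in PBS at the stated pH and temperature. The calibration gives Vmax in μM per minute, somewhat extrapolated because 20 μM reaches about 80% of saturation. Reporting kcat and kcat/Km additionally requires the molar concentration of active sites. These constants describe the bacterial enzyme and do not transfer to human lysosomal β-galactosidase.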